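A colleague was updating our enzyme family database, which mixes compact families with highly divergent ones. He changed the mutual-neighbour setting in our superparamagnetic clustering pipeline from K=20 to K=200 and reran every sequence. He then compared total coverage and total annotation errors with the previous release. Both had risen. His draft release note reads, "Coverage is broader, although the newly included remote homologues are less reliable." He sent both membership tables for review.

The totals cannot support that sentence. Increasing K also adds links to families that were already resolved, and their members can contribute most of the extra errors. The note may warn readers away from good additions while concealing damage to entries they trust.

He should join the tables and divide the sequences into shared, gained and lost groups. The net rise equals the error change in the shared group, plus errors in the gained group, minus the lost group's former errors. Evidence on the usual proportions is sparse, so his own breakdown should decide the wording.

If the shared group has worsened, I recommend restarting at K=2. Across the temperature scan, he should collect clusters that melt without yielding two or more subclusters of at least three sequences, and fix their membership. Each is then represented by its member with the lowest summed distance to the rest. Representatives and unassigned sequences proceed through K=6, 20, 64 and all neighbours, with assignments fixed after each round.

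This retains early mistakes too, so he should compare each round's accuracy and coverage with the previous release before continuing.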